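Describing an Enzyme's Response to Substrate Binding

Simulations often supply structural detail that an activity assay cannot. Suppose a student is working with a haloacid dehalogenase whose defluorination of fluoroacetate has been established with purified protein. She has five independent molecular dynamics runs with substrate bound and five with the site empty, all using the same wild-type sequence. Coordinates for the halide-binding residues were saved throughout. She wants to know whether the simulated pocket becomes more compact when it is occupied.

The standard analysis compares Cα distances between halide-binding residues, and its weakness appears when those distances are used to predict which homologs defluorinate. Compactness does not reliably separate active from inactive homologs, whose specificity depends partly on sequence differences elsewhere, notably at the C-terminus. For that task, a classifier trained on full-length sequences of assayed enzymes is better supported, although only lightly validated.

In this example, every run uses one protein whose activity is already known. The question concerns geometry itself, which the distances measure directly, so the standard analysis is appropriate.

The student should discard the equilibration period of each run and confirm that the substrate stays in place in the bound simulations. She should then calculate the same pairwise Cα distances in every retained frame and average each distance within each run. Because successive frames are correlated, the independent runs serve as replicates. She can report the bound-minus-empty difference for each pair with a confidence interval. Consistently shorter distances in the bound runs support the conclusion that the simulated pocket tightens around its substrate.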